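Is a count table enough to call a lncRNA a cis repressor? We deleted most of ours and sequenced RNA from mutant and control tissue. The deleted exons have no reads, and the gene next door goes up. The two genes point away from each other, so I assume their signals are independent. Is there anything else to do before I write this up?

**Best answer:** First plot uniquely mapped coverage, one track per strand and genotype, through both flanking genes, scaled to show faint intergenic signal. An unannotated antisense RNA may normally stop inside the segment you removed. If its promoter survived, it can now continue into your divergent neighbor and inflate the counts. Empty deleted exons cannot exclude this. Look for mutant-only signal running from the breakpoint to the neighbor without dropping to background. If it is there, report an effect of this allele and leave the repressor claim open.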